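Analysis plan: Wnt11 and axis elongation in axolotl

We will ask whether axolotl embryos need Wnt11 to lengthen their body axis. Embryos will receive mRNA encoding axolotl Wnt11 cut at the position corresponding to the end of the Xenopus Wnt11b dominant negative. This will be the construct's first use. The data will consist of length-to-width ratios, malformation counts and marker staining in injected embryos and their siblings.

Construct selection will precede the test of requirement. In Xenopus mRNA injections, the aligned cut gives a weak human WNT11 inhibitor, and removing 12 more residues improves it while impairing the frog version. We cannot assume either direction for axolotl, but if it resembles the human protein, our original design could miss a real requirement.

We will therefore compare equal doses of the aligned truncation, one 12 residues shorter and full-length Wnt11, plus a delivery control. Both truncations will end in native sequence.

An outcome will count as evidence of inhibition only if it differs from the effect of excess full-length protein. Malformation alone will not qualify. Our first candidate is pitx2c sidedness, because in Xenopus excess Wnt11 mainly makes expression bilateral, whereas the inhibitor's usual defect is loss.

If neither truncation inhibits clearly, we will blot for protein and try a higher dose or knockdown. The aligned form will be retained if it inhibits clearly and at least equally. If the shorter is stronger, we will attempt titrated full-length rescue and use that form for the elongation analysis.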